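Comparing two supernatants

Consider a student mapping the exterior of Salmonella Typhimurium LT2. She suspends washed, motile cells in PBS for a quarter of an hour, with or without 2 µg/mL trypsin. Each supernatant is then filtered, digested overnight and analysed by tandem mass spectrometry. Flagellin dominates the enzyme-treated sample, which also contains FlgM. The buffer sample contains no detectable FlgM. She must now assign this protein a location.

FlgM should be reported as a secreted protein showing protease-dependent recovery. Calling it surface-exposed assumes that secretion contributes equally to both tubes. However, briefly incubated, washed cells may yield detectable exported protein only when trypsin is present, even if the control is digested afterwards. The enzyme may change release or recovery; the evidence is limited and the cause unsettled. Always classify hits as surface-anchored, secreted or cytoplasmic from their known biology before comparing samples. Any surface claim for a secreted protein needs independent support, such as antibody staining of intact cells.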